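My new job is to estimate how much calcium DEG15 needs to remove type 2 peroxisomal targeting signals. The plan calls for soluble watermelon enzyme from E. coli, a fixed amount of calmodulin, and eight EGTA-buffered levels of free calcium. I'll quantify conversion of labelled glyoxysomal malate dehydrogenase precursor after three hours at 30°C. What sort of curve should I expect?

Stray calcium in the reagents would normally be the concern, but the EGTA buffering takes care of it.

I'm really trying to watch a switch between two states through a single product. That works only if one state makes the product and the other can't. A reporter that both can act on hides the switch.

Calcium favours the dimer, which processes specifically, while the monomer is a general protease. But this precursor's junction gives way to general proteolysis too, and even an unrelated enzyme cuts it properly. So I expect cleavage with or without calcium, perhaps a nearly flat line. I could easily misreport that as calcium-independent native processing.

Mature malate dehydrogenase won't tell me that native processing is occurring at all. Before titrating, I'll try fresh enzyme on thiolase and glyoxysomal citrate synthase precursors at two extremes, 2 mM calcium plus calmodulin and 2.5 mM EDTA/EGTA. Bacterial enzyme may cut neither at either extreme, and then I'll need to try plant-derived dimer. I'll run the full series only on a preparation that matures both, with buffer and inactive-enzyme controls blank.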